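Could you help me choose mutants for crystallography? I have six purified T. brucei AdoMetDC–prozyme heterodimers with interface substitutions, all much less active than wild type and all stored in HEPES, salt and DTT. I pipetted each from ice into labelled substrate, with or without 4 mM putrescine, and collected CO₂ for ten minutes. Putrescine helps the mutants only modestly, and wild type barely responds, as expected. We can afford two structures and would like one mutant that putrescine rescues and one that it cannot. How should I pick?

Ordinarily you would rank the ratios you already have, but they may make a rescuable mutant look unresponsive. Putrescine appears to activate this enzyme slowly, even at 4 mM, and your proteins first met it when the assay began. Using only the last few minutes would not solve that if activation was still under way. Your wild type offers little reassurance, since it gains only about a fifth at best.

I would remeasure before choosing.

1. Dilute each complex, without substrate, into 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Try 50 nM for wild type. Weak mutants may require as much as 15 µM.
2. Split each sample, giving half 4 mM putrescine and half buffer.
3. Keep both halves capped at 37°C for two hours. This is the change that matters most, and it reportedly does not alter unstimulated activity.
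4. Start with a little warm labelled substrate, holding putrescine constant. Seal immediately with the trap fitted, and stop with acid while the reaction is linear.
5. Subtract blanks and calculate the rate with putrescine over the rate without. If you titrate substrate, compare kcat/Km.
6. Check the timing on your finalists, because two hours is only a working figure and the size of the error from skipping it is unreported. Assay both halves briefly after 0, 30, 60, 120 and 180 minutes. If the rise looks exponential, fit v(t) = v∞ − (v∞ − v₀)exp(−kt), with t the waiting time, v₀ the initial rate and v∞ the plateau. A wait of 3/k delivers 95% of the gain. Shorten the wait if the buffer half loses activity, since that would mimic rescue.

Then take the strongest and weakest responders with stable baselines. Some impaired heterodimers can gain tens of fold, so your ranking could change considerably. If all six respond well, you may have no unrescuable mutant.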